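When does a second result add nothing to the first? Consider a fluorescent reporter built to show where a gene is active. If it retains a fragment of the gene's own protein, the antibody used to check it may recognise that fragment. The two images then coincide whether the reporter is faithful or not.

Or consider counting dairy herds given medically important antimicrobials in feed. Mill invoices and interviews can name exactly the same farms. Yet premixes sold by veterinarians never pass through a mill, and farmers leave them out too. Each pair of methods has one opening through which both can be deceived.

**Worked case**

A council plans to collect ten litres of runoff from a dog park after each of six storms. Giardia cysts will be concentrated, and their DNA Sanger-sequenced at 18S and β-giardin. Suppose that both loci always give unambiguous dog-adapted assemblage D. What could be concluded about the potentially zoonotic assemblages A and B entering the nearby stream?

Both readings depend on competition among templates from many animals, so one bias could shape both. The loci stand where the invoices and interviews stood, and a poorly amplified assemblage is the unrecorded premix. Like the coinciding images, the match could arise whether or not the hoped-for conclusion is true, and the runoff could be wrongly declared free of zoonotic types.

In pet faeces, these two assays often miss B, probably by favouring other assemblages, and clean agreement does not exclude it. For runoff this is a suspicion, to be checked by adding known A and B DNA to D-positive extracts. Add glutamate dehydrogenase or assemblage-specific PCRs, which should recover those additions before their negatives are trusted. Until such assays have worked on the samples, conclude only: "D present; A and B undetermined."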